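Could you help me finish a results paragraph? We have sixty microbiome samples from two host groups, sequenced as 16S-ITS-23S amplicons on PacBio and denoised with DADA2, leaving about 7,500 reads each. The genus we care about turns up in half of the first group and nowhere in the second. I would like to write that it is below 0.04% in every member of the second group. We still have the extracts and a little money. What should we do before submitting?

Spend the money on measuring that genus in the same extracts with a different primer set. Your sentence depends on it, because a long-amplicon profile can be blank for a genus that accounts for a tenth of the sample or more.

Your 0.04% is 3/N. The full expression is approximately 3/(N × r), where r describes recovery relative to the other bacteria. You have not measured r, and it can be too small for any modest margin to cover. Detection in the first group does not establish it for the second, whose strains could differ. Here is my plan.

First, submit the negatives from both groups for short-read 16S, together with extraction blanks and some known positives. Targeted qPCR with a total bacterial assay would also work, but sequencing checks the rest of the composition too.

Second, return to the reads that entered your pipeline and classify them ahead of length filtering and DADA2. Inspect unnamed variants and sister genera as well. If nothing surfaces, amplification failure is still possible.

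Third, put a mock community through every stage, using strains from your hosts if possible, and account for each member. Some labs see serious losses and others do not, so you need to learn how your own workflow behaves. A complete result speaks only for the strains you included.

Fourth, decide sample by sample. Where the new assay stands clearly above the blanks, count the original zero as false. Elsewhere, replace 0.04% with the new assay's validated detection limit, in terms of total 16S copies.

Finally, should confirmation prove impossible, remove the number and say: "We did not detect the genus in the second group by 16S-ITS-23S sequencing (about 7,500 reads per sample). As abundant taxa can escape this method, this does not demonstrate absence or low abundance." Present prevalence in both groups as lower bounds, and note that missed taxa would depress richness and enlarge the remaining shares.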